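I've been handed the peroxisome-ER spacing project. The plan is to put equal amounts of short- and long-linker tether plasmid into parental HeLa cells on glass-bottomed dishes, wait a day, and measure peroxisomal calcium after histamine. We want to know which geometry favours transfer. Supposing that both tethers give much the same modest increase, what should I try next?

More plasmid is tempting, but what does my zero dose really contain? These organelles touch without my help. Wherever a system has its own supply, extra input tests only what is left to gain. I remember that some rhinoceros stem cells make germ-cell precursors best without a second dose of the growth factor BMP4, possibly because the first was enough. Raising that dose gets nowhere.

My first dose would be ACBD5, the native tether. It probably props up the weaker construct, and I'd write off a real difference. Two tethers can both increase uptake in normal cells yet differ in rescuing ACBD5 loss, though the evidence covers just one pair.

Next, then, I'd give control or ACBD5 siRNA 72 hours before imaging, checking depletion by blot. Each group would get short tether, long tether or a non-bridging control 24 hours before imaging, and I'd test the tether-by-depletion interaction.

Even equal expression wouldn't make that a test of spacing alone. The short construct can target poorly, while the long one can gather peroxisomes beside the nucleus. I'll measure peroxisomal tether signal and peroxisome position in every cell, and compare the constructs where those ranges overlap.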